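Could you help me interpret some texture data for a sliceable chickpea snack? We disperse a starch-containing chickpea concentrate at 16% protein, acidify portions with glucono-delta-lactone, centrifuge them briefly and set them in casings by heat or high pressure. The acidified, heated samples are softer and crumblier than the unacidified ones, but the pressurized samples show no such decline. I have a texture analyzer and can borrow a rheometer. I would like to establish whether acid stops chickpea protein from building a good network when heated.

Your first job is to find out whether the crumbly samples contain voids. Acid can gel a thick suspension just enough to keep air in it through a short spin. Heat then coarsens the bubbles and pressure shrinks them, which could produce your pattern without any loss of network strength. This expectation comes from other pulses, so check it in chickpea as follows, giving priority to steps 2 to 5.

1. Measure the storage modulus G′ and loss modulus G″ of each suspension at the point when you would centrifuge it. If G″/G′ is below one, it may retain air.
2. Measure G′ of the set gels at 1 rad/s on a roughened plate, after locating the linear range with a strain sweep. Such small deformations are less affected by voids than crushing is.
3. Compress equal-sized cores twice. Record hardness, and calculate cohesiveness as the second force area divided by the first.
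4. Slice every treatment and photograph the faces. Electron microscopy views too small a patch for this purpose.
5. Compare the three kinds of evidence. Lower hardness and cohesiveness with steady G′ and larger voids point to defects. Lower hardness and G′ without voids would fit your weaker network. Increases in both support reinforcement.
6. If voids differ, degas a fresh batch before gently stirring in the acidulant, and remix gently after any centrifuging. This control has not been validated, so verify that voids decrease, then see whether hardness recovers. Remaining softness could reflect coarse aggregation.
7. Record the final pH. If you later try calcium chloride, which also lowers pH, include a pH-matched control.
8. Weigh the liquid left in each casing. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), which could make pressurized samples firmer by itself.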